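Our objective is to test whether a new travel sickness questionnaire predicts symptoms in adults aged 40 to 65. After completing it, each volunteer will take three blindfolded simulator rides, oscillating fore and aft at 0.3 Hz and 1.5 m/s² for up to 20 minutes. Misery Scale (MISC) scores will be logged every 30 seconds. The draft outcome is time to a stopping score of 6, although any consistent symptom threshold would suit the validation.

We will pilot a lower threshold, because stopping at 6 does not reliably avert vomiting. Among young, mostly male, fairly susceptible adults taking several such rides, about one in four retches or vomits at least once within 30 seconds of reporting it. Our older group's risk could be higher or lower.

The event will be the first rating of 4 or more, or the first yes to a nausea question asked with each rating. Either will end motion, so we forgo data on how nausea develops. As we cannot assume that this rule protects riders, consent will cover vomiting, and bags and cleaning supplies will stay within reach.

Pilot volunteers will learn that 6 denotes the first mild nausea and will hold a separate stop control. We will monitor them for five minutes afterwards, log retching and vomiting, and ask about nausea onset and its strength at stopping. Delayed reports will prompt retraining.

We will then fix the rule and relate questionnaire scores to event times by Cox regression, clustering by participant and censoring event-free rides when they end.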